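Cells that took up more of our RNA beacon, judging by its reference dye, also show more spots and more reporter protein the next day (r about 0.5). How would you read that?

My first reading would be that something about the cell drives all three measurements. Extra spots could simply reflect better labeling, but extra protein needs another explanation, and an r of 0.5 (about a quarter of the variance) doesn't tell you which. I'd consider these, in order:

1. Bigger or more active cells take up more probe and also make more RNA and protein. Replot using mean intensities and spots per unit area, or control for cell size. If the reporter plasmid went in with the beacon, shared delivery efficiency is the obvious cause, and a stable line would remove it.

2. The measurements are linked optically. More beacon lifts faint spots over the threshold and adds false ones, while the reference dye may bleed into the protein channel. Load reporter-negative cells and image them with the same settings to measure both the false spots and the bleed-through.

3. The beacon really raises expression. In some cell lines, 2′-O-methyl beacons on a long 3′-UTR array raise both mRNA and protein by the next day, probably by stabilizing the transcript. Move this up the list if you electroporate such a probe at more than about 1 µM. The fix is a lower dose. Around 0.4 to 0.8 µM often gives full detection, though you need to check that in your line.

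The quickest way to separate these is to split one culture into mock-loaded, nontargeting-beacon and targeting-beacon groups, with the beacons at your usual dose and about a quarter of it. Measure reporter protein the next day, ideally by flow cytometry, and compare whole-population averages as well as slopes. If the nontargeting beacon gives the same correlation and the averages match mock, uptake is just marking cells that express more anyway, and you can carry on within a fixed range of reference intensity. If only the targeting beacon raises the average with dose, it is perturbing the RNA. Confirm that with smFISH against the coding region in loaded versus mock cells, since beacon and FISH counts in the same cells can agree while both are inflated. Then use the lowest dose that gives full detection with expression matching mock.

If your cells stay attached during loading, photograph the reporter beforehand too. Any correlation between that earlier brightness and later uptake cannot have been caused by the beacon.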